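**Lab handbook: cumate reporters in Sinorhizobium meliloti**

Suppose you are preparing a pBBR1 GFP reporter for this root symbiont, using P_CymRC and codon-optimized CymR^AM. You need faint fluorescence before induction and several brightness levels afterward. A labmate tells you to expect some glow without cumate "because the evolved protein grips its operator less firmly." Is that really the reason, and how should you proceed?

Weaker operator binding is only a possibility. The substitutions S110G and A171V do cause extra leak and a narrower titration range on pBBR1 in E. coli and Burkholderia cenocepacia, but how they weaken repression is unknown. Their effect in those hosts is reason to test your own before using the cassette as supplied.

1. Build a second reporter with Ser110 and Ala171 restored, keeping P_CymRC and the codon-optimized gene. This is the first remedy to try, as it outperforms both evolved and canonical circuits for tightness in those species.
2. Grow both reporters in triplicate under your usual conditions, with ethanol alone and a cumate series starting at 2.5 µM. Match ethanol volumes so that solvent cannot explain differences.
3. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600) to allow for cell density. Blot for GFP when readings approach background, where fluorescence separates circuits poorly.
4. Adopt the revertant if it leaks less and gets bright enough. Otherwise, choose by dose range, or try another system if both leak too much.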